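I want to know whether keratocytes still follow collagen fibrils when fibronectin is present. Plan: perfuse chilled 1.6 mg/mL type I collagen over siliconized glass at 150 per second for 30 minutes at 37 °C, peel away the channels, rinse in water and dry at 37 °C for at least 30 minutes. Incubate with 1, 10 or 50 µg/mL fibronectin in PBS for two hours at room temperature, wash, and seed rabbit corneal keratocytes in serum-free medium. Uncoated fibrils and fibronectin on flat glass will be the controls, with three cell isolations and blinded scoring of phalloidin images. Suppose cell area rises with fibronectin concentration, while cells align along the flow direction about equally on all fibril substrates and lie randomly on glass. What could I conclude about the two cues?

Chilled collagen assembles into fibrils as it warms, and shear lays them along the flow direction as they attach to the glass. Drying then flattens them against the surface, where they are held by many contacts along their length. Fibronectin subsequently binds to the collagen and adsorbs to any exposed glass, adding a molecular coat over that pattern.

Could the two-hour soak and washes rearrange the fibrils, leaving coated samples with a different topography? That would require dried, adherent fibrils to lift and turn. Neutral PBS at room temperature does not readily dissolve them, and a still incubation supplies no force to reorient them. The uncoated fibrils also sit in warm medium throughout culture. Moreover, disorder would weaken cell alignment on coated samples, whereas the supposed result is equal alignment along the original flow axis. The coating step needs no change.

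I could conclude that keratocytes still follow aligned collagen fibrils after coating with 1 to 50 µg/mL fibronectin. Random orientation on fibronectin-coated glass shows that the direction comes from the fibrils, while the concentration-dependent rise in area shows that fibronectin promotes spreading. Over this range, the two cues have largely separable effects, with fibronectin increasing how far cells spread and the fibrils setting which way they point. I'll report area and alignment against coating concentration, using the three isolations as the replicates.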